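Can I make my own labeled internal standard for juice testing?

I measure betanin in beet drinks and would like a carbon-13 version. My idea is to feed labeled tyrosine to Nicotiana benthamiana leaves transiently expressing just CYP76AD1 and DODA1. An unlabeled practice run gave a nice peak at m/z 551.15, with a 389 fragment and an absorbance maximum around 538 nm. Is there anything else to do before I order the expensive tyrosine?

Best answer: Hold the order, because you are probably making gomphrenin I. You supplied no glucosyltransferase, so the plant chooses where the sugar goes, and N. benthamiana appears to favor position 6 of betanidin. Betanin has it at position 5. All three of your observations fit either isomer, but an internal standard that elutes away from your analyte will not correct ion suppression reliably.

Get gomphrenin I, which can be isolated from Gomphrena globosa flowers, and run it alongside betanin and your practice extract. Try C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, adjusting until the references separate. Compare retention times, then add each reference to its own aliquot of extract. A match gives one taller peak, while a mismatch gives a shoulder or second peak.

That check matters because support for the gomphrenin assignment is slim, and the responsible enzyme is unidentified. To make labeled betanin, coexpress a betanidin or cyclo-DOPA 5-O-glucosyltransferase, and confirm the product in another unlabeled run first.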